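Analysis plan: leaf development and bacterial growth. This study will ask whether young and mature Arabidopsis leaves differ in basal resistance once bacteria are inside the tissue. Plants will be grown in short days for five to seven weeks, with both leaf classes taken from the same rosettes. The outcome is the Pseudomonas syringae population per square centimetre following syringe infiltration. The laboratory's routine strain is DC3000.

The primary comparison will use an existing coronatine-deficient (cor−) mutant, with its wild-type parent run concurrently. Wild type alone could produce a misleading null, probably because coronatine inhibits salicylic acid defenses within leaves. Because published findings are inconsistent, a pilot will check for this locally and guide replication.

Eligible leaves will lie beyond leaf ten and be either dividing over more than half their area or full-sized without senescence. Inocula will be OD600 0.0002 in 10 mM MgCl₂, with matching day-zero counts required. Each of three independent experiments will provide eight 48-hour samples per age and strain, each combining four discs from separate leaves.

We will estimate D, the young-minus-mature difference in mean log₁₀ CFU/cm², with confidence intervals for each strain, and test the age × strain interaction. Positive D for cor− with near-zero D for wild type will indicate mature-leaf resistance that wild type overcomes, without establishing its mechanism. Equal wild-type counts alone will be reported only as equal growth.

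PR1 expression 24 hours after spraying 50 µM benzothiadiazole or water will provide an independent check, with stronger induction expected in mature leaves.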